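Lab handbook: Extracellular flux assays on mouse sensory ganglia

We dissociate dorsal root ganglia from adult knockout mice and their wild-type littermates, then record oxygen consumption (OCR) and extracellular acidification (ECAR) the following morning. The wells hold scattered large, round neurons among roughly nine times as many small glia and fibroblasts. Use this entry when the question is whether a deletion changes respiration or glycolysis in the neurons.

Hold off on purification, which can lose large neurons. In overnight adult rat cultures, the other cells can contribute minimally to both OCR and ECAR, probably because they are so small. That evidence is limited, so validate it for mice.

1. Clear myelin through 15% BSA and plate on uncoated plastic, because coatings may anchor neurons.
2. Soon afterward, rinse sister wells repeatedly with medium. Most neurons detach while other cells hold on, letting you measure those cells directly. Pilot the timing by staining.
3. Assay rinsed and mixed wells together next morning with identical injections, so their rates are comparable.
4. Count with NeuN and DAPI, since an accidentally emptied well also reads low.
5. Correct for cell loss: non-neuronal share = (rinsed rate / mixed rate) × (mixed non-neuronal count / rinsed non-neuronal count). Use background-corrected OCR and ECAR separately, both basal and stimulated.
6. Keep the mixed culture if the share in both genotypes is too small to explain your effect. Otherwise, enrich. Leave some margin, because rinsing can remove satellite glia and glia may behave differently alone.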